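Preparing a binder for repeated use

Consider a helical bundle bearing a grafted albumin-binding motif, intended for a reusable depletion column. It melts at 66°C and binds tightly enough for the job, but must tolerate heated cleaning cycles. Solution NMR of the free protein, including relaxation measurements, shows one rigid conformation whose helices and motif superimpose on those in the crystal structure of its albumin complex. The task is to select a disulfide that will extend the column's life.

Most people would choose the pair with the best disulfide geometry away from the binding face, and here they would be right. Distant crosslinks can raise affinity more than tenfold when a folded bundle holds its motif out of position, which normally justifies comparing several locations. This protein, however, already adopts its bound conformation in solution, leaving essentially no misalignment to repair. Make the best-scoring variant, verify that it is an oxidized monomer, confirm binding alongside the parent, and judge it by its survival through cleaning.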